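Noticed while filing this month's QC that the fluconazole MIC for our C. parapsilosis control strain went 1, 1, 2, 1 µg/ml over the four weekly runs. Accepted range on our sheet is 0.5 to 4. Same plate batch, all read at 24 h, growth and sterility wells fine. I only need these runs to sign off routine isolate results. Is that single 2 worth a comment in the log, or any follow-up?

No, that single 2 needs neither a comment nor follow-up. All four results are within your accepted range of 0.5 to 4 µg/ml, and a difference of one doubling dilution is normal variation for an MIC test. With satisfactory growth and sterility wells and no sign of drift, these runs support signing off the routine isolate results.

Record the values as read, mark the runs as passed and carry on with weekly QC.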